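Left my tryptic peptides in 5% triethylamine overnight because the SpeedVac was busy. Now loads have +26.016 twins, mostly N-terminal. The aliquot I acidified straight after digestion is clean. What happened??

Almost certainly acetaldehyde adducts. A shift of +26.016 is a net gain of two carbons and two hydrogens, which is what you get when acetaldehyde condenses with an amine and loses water. Triethylamine can carry acetaldehyde even when newly bought or distilled, and a night at high pH left your amines deprotonated and reactive. At the N-terminus, the initial Schiff base can cyclise to a more stable imidazolidinone, which may explain the site preference. Your acidified aliquot escaped that exposure.

The triethylamine is the likeliest source, although ethanol or another solvent added at that step could also carry acetaldehyde. To check, split some clean digest and leave it overnight in untreated triethylamine, triethylamine pretreated as below, or dilute ammonium hydroxide, keeping an acidified control. Twins only with the untreated reagent would settle it. If the ammonium hydroxide sample has them too, look at the shared solvents.

Use the clean aliquot if you have enough, or redigest for anything quantitative. Acidifying now may reverse some of the adduct, but I wouldn't count on full recovery. The existing runs are still useful for identification if you add +26.01565 as a variable modification on peptide N-termini and lysine (Unimod lists it as Delta:H(2)C(2)). Allow for deamidation too, since that also speeds up at high pH. Be wary of label-free ratios because the signal is now split, and expect blocked N-termini to label poorly with TMT.

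Next time the SpeedVac is busy, acidify to pH 2 to 3 with formic acid and freeze the samples, ideally at minus 80. Check with pH paper, because 5% triethylamine is about 0.36 M and the usual splash of acid won't neutralise it. If you need the base for elution or fractionation, collect into tubes that already contain acid. For high-pH reversed phase, 0.1% triethylamine is enough, or you can switch to 10 mM ammonium formate at pH 10.

To mop up the aldehyde, mix n-propylamine into the solution at 7 to 9 mol% of the triethylamine (about 30 mM for your 5%) and wait 20 minutes at room temperature before adding peptides. Protection may not last overnight, so check with the test above. Propylamine competes for TMT and other amine-reactive labels, so choose a different base if you plan to label.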